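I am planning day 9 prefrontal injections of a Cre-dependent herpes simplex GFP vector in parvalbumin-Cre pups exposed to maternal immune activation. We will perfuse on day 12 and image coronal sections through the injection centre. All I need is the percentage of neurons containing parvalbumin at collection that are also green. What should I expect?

You are selecting cells by a signal that your treatment can switch off, which ordinarily hides those most affected. Indeed, neurons in this model can lose parvalbumin while retaining Cre, so a fast virus can still label them. Anyone studying those neurons would need to stain for Cre at the injection age and keep marker-negative cells in the count.

Your question, however, concerns only cells that contain parvalbumin at collection. Neurons that have lost it belong in neither numerator nor denominator, however many turn green. Expect high coverage where the injection is good, perhaps nine in ten, although the evidence is limited. Simply divide double-positive cells by all parvalbumin-positive cells in your field.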